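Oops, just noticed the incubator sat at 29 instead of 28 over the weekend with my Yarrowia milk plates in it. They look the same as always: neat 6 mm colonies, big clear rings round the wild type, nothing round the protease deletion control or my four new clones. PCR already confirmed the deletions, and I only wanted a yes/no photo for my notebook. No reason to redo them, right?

Right, there's no reason to redo them. Yarrowia grows happily at both 28 and 29 °C, and one degree is within the ordinary variation of many incubators. Your wild type cleared the milk and your deletion control didn't, so the assay worked, and all four clones agree with the PCR.

Take the photo today, before the rings spread further. A dark background shows the clearing well, and it helps to have both controls labelled in the same frame. Note 29 °C and the incubation time beside it, and you're done.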